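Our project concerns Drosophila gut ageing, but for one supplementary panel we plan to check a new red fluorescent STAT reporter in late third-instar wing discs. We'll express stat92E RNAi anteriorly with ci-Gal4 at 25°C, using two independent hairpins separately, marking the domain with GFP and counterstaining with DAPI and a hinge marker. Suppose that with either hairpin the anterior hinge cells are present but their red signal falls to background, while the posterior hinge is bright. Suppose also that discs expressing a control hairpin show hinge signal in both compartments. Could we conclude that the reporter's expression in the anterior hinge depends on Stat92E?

The claim is a narrow one, that this reporter needs Stat92E to be expressed in the anterior hinge. JAK/STAT activity is normally high in the hinge of late third-instar discs, and ci-Gal4 covers the anterior compartment, so the knockdown is in the right place and the posterior hinge provides a comparison within each disc.

Could the signal vanish because the cells do? STAT signalling supports hinge growth, so prolonged knockdown might shrink the territory. But DAPI and the hinge marker show that anterior hinge cells are present, and having fewer of them would not reduce the fluorescence of those remaining to background. An off-target effect is also a poor explanation, since two independent hairpins are unlikely to share an unintended target that gives the same result.

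Next I wonder whether the reporter is simply weak anteriorly, or is suppressed by Gal4, GFP or engagement of the RNAi machinery. The control hairpin discs share those features and show signal in both compartments, which disposes of that. Failed imaging or mounting would not follow the compartment boundary with both hairpins while sparing the controls. GFP bleed-through would add anterior red signal, and persistence of a stable red protein would mask a knockdown, so neither could produce the loss described.

That leaves the possibility that Stat92E acts through an intermediate gene or some change in hinge cell state. These data would not prove direct binding to the reporter's sites, but indirect dependence is still dependence, and the proposed wording claims no more. Nor does it claim anything about the ageing gut.

So yes, those results would support the conclusion that reporter expression in the anterior hinge depends on Stat92E, with little risk of an artefact. I would go ahead with the panel as planned.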